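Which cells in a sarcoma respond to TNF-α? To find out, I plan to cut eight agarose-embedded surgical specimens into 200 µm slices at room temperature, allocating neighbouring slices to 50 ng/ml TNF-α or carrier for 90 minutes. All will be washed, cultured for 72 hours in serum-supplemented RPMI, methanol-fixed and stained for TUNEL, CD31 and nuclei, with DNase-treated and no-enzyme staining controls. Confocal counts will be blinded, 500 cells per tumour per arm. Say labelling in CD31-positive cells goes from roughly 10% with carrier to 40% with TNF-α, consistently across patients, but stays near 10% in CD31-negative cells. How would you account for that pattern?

Cutting injury and three days in culture can both kill cells, but neighbouring carrier slices share those stresses. They could explain the 10% background, but hardly a fourfold rise confined to one population across patients. Ninety minutes is enough for TNF-α to enter a 200 µm slice and start signalling, so poor access is unlikely to explain why the other cells are spared. CD31 chiefly marks endothelium, and with no circulation in a slice, the damage cannot be secondary to lost blood flow. The best explanation is that TNF-α selectively triggers death, probably apoptosis, in the tumour's vascular endothelium, while the sarcoma cells and other stroma largely survive this exposure.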